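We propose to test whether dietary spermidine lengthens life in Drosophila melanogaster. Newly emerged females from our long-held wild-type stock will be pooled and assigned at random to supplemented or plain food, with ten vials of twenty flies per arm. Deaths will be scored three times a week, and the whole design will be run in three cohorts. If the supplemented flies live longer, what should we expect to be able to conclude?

A clear difference will support an effect of the supplemented diet in this stock. False longevity can arise when the groups come from separately maintained stocks and the control carries a life-shortening infection, with Nora virus the likely but unconfirmed agent. Such comparisons call for screening both stocks and, where indicated, bleaching their embryos.

Our two arms are drawn at random from one pool. Whatever microbes the stock carries will enter both arms alike, so a difference in stock history cannot create the gap. An infection shared by both could still alter the size of the response, and we will describe the estimate as applying to this stock and these conditions.

We will transfer both arms on the same schedule, intermix their incubator positions and score coded vials. Escaped flies will be censored. We will present survival curves, median lifespans and a hazard ratio with its 95% confidence interval, using cohort as a stratum and vial as a cluster.

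The experiment will go ahead as designed, and a consistent, statistically supported gain will be attributed to the diet.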